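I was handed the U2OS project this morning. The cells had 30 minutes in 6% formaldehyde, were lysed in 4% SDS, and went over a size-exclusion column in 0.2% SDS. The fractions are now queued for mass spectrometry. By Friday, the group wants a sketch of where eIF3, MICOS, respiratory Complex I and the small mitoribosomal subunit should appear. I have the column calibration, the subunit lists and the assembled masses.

Assembled masses only help me where subunits became covalently joined, since SDS separates everything else. I need to judge that compartment by compartment. I will draw eIF3 and MICOS early, because both can survive this treatment. Complexes in or facing the matrix can come apart despite such heavy fixation, so I will draw the small mitoribosomal proteins and most Complex I proteins late, each at its monomer mass. That pattern has narrow support. To check it, I will divide apparent mass by monomer mass, look for values near one, and request a native run to confirm the complexes were assembled.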